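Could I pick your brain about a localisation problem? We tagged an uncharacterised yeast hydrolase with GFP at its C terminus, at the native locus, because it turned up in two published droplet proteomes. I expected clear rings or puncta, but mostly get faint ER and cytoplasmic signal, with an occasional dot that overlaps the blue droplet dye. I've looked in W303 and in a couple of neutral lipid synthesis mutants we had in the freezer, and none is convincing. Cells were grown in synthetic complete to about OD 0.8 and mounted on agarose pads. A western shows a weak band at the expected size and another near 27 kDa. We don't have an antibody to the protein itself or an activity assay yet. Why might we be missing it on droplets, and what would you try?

My first suspect is the tag. The 27 kDa band is the size of free GFP, which would explain the cytoplasmic haze, and a C-terminal fusion can also disrupt droplet targeting. Growth phase comes a close second, because log-phase cells have few, small droplets, and many droplet proteins sit in the ER until there is more surface available.

- Try the conditions first, as that takes only a couple of days. Compare log phase, 24 to 48 hours of growth, and overnight in 0.1% oleate with Tween 80 to disperse it, and match the conditions used in those proteomes. Use W303, since your mutants have fewer droplets and those lacking all neutral lipid synthesis are poisoned by oleate.
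- Move the tag to the N terminus, unless there is a predicted signal peptide. I'd use mNeonGreen with a flexible linker of about ten residues, keeping the native promoter. Check the C terminus for a hydrophobic hairpin, amphipathic helix or ER retrieval motif that GFP might be masking.
- Check whether the cleavage is real by repeating the western with a rapid TCA extraction. If the small band disappears, it arose during lysis. If it persists and the vacuole glows, the fusion is probably being degraded there.
- Allow for low abundance, given the weak full-length band. Image an untagged strain at identical settings to see how much is autofluorescence, and try a moderately stronger promoter, bearing in mind that overexpression can itself cause ER accumulation.

Use Erg6-mCherry as your droplet marker, and capture GFP before the blue channel, since blue droplet dyes can contribute green signal. A stained, untagged control will show whether those occasional dots are real. Expect puncta, as small droplets rarely resolve into rings.

If both fusions remain unconvincing, float droplets from a strain with a small HA tag and blot for enrichment against Erg6 and an ER marker such as Dpm1. The protein may really be mostly in the ER, which commonly contaminates droplet proteomes.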